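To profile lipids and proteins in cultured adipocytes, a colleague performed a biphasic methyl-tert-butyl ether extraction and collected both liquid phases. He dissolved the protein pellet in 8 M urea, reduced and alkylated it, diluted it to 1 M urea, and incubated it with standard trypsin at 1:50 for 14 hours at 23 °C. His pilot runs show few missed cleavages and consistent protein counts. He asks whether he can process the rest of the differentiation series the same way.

Yes, his procedure is appropriate. Overnight digestion at room temperature becomes a concern when butanol/acetonitrile has aggregated the protein onto bare silica beads and it is digested there. In that setting, heat-stable rapid trypsin at 60 °C for 40–60 minutes can identify about a quarter more proteins, and a low missed-cleavage rate can flatter the poorer method by overlooking whatever remains on the beads. Poor access to the aggregates is the suspected reason, although it is unproven.

His protein was dissolved in urea before it met the enzyme, so there is no bead-bound aggregate to worry about. A conventional overnight digest works well on such material, and this route is a good choice for proteome and lipid depth.

He should keep dissolving each pellet fully, diluting to 1 M urea so that trypsin stays active, and digesting at 1:50 enzyme:protein for 14 hours at 23 °C. He can then acidify, desalt and inject equal amounts. Missed cleavages can be read as usual, alongside identifications and agreement between replicates.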